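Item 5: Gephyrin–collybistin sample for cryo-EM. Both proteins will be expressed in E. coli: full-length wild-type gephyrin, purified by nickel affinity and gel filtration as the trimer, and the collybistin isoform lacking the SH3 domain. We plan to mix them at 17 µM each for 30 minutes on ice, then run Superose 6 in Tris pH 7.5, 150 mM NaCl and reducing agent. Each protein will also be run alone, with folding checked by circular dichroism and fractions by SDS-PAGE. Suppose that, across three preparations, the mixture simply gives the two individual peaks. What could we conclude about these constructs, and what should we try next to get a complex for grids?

Two unchanged peaks in three preparations would tell me reproducibly that these particular pools don't form a complex that survives the column. Whether the constructs can bind depends on what happened to each protein before they met.

Collybistin lacks its autoinhibitory SH3 domain, so that obstacle is gone. Circular dichroism argues against gross unfolding of either partner, and SDS-PAGE would expose substantial clipping of gephyrin's linker. The buffer is mild. A large complex could be lost on a filter or the column top, but that would deplete the peaks relative to the individual runs, which are already available for comparison.

Gephyrin, however, passes through a selection. It leaves the nickel column as whatever assemblies the bacteria produced, and gel filtration keeps only the trimer. Its G domains trimerise, while its E domains can dimerise and link trimers into larger species. Those elute earlier and are easily discarded as aggregate. Since collybistin binds in the E-domain region, it may need a surface or several adjacent sites present only in the larger assemblies. The purification could then be throwing away the gephyrin that binds best. Circular dichroism would barely distinguish the forms, three identical preparations would repeat the selection, and half an hour on ice might not allow reassembly.

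That is a hypothesis. A weak complex could also dissociate as the 17 µM mixture dilutes on the column, or binding might need a modification that bacteria don't supply. But crosslinking or changing host costs more than testing material the preparation may already yield, so I wouldn't reject either construct yet.

Next I would keep the soluble gephyrin fractions eluting between the void and the trimer, and repeat the mixing with them alongside the trimer at matched subunit concentration, running each pool alone too. Read the gels for collybistin moving into the early fractions, since a large assembly may hardly shift. If it co-elutes, take that peak to grids. If it stays separate, or no larger species is recoverable, turn to mild crosslinking before the column to capture a transient complex.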